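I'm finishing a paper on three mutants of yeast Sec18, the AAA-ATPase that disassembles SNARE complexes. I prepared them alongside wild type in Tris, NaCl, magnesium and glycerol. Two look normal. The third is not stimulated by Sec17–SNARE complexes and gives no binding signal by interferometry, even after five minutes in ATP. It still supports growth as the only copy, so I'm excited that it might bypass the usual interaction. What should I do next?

Repurify before proposing a bypass. Growth suggests that this mutant may bind in cells and have lost the ability in your nucleotide-free buffers. Both assays used the same material, so their agreement cannot exclude that, and neither can five minutes in ATP.

1. Regrow all four expression strains, because normal-looking mutants can change too. Take half of each pellet through your existing protocol and half through the same protocol with 1 mM ADP from lysis to the last column. This is the step that matters most.
2. Compare yields by Bradford, as ADP distorts ultraviolet measurements.
3. Balance ADP between assays. Diluting twentyfold carries over 50 µM, so add that to the other samples.
4. Remeasure basal and partner-saturated activity, their ratio, association and dissociation. Keep ATP equal in samples and running buffer.
5. Repeat independently, pairing mutants with similarly prepared wild type.

If binding returns, say that the mutant can bind but did not when purified without nucleotide, and show both results. The precedent is limited to one enzyme, so treat your first round as a pilot.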